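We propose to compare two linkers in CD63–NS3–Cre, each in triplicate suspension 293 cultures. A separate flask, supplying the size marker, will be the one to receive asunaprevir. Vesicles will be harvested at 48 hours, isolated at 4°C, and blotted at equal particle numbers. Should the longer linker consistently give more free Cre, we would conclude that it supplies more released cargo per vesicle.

Review: Unequal vesicle yields might seem a problem, but the lanes are matched by particle number. The design also resembles those that suspend a reaction and rely on finishing it after purification, when it may no longer proceed. With this cassette, Cre loaded under asunaprevir stays almost entirely tethered despite up to 72 hours of warming, for unknown reasons.

That failure requires cleavage to have been blocked in the cultures being compared, and here only the marker flask is treated. The test cultures are drug-free, where cleavage appears slow enough to permit loading as well as release. The conclusion would stand. Harvest as proposed, and compare the free Cre bands directly.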